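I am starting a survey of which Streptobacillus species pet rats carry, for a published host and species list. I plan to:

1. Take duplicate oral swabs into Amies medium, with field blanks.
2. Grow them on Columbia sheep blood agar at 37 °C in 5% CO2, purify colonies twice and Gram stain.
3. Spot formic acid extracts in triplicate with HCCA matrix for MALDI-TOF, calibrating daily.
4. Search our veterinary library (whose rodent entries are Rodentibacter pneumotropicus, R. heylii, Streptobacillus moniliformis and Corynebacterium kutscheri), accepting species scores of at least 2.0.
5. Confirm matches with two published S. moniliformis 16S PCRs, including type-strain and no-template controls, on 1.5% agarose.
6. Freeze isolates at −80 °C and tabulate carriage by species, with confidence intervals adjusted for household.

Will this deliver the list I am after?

Let's follow an isolate through the workflow, supposing it is a Streptobacillus other than S. moniliformis. That is a real possibility, since rats can carry relatives such as S. notomytis and S. ratti. Its colonies and Gram stain would look much the same, so identification rests on the next two steps.

The MALDI library holds only one member of the genus. Our isolate will either score below 2.0 and drop out, or resemble that entry closely enough to take its name. Daily calibration and triplicate spots improve the spectrum, but cannot supply a missing reference. The PCRs then appear to offer independent confirmation, yet both target 16S, which is very similar among these species, so primers designed for S. moniliformis may amplify its relatives too. The bands would look alike on agarose, and the type-strain control shows only that the reaction works. Findings on whether relatives pass the score threshold and these PCRs are mixed across labs, but if they do, we could publish a one-species list whatever the rats actually carry.

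What about losses before identification? These organisms are fastidious and can be overgrown by oral flora, but Amies swabs and blood agar in carbon dioxide are a reasonable way to recover them. Imperfect recovery means our figures describe culturable carriage, which does not invalidate a positive host record. Field blanks and repeated purification address contamination and mixed spectra, while the household adjustment handles cage mates sharing strains. None of that needs redesigning.

As written, I think the survey runs a serious risk of missing or misnaming species. I am confident about that blind spot, although we cannot know how common the relatives are in your rats. I would make one change: we assign species by sequencing a discriminating housekeeping gene, such as gyrB, from every Streptobacillus-like isolate, including those scoring below 2.0, and compare it with type-strain sequences across the genus. Anything without a close match remains Streptobacillus sp. in the table. With that change, the survey should support the list you want.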